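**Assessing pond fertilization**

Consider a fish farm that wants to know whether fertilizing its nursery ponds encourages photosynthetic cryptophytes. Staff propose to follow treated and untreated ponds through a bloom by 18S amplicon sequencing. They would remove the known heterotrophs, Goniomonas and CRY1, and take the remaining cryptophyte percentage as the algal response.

A genus name on a read does not establish that the source cell had a plastid. In reservoir metagenomes, mainly photosynthetic genera can dominate cryptophyte reads while pigmented cryptophytes are rare and plastid-free cells binding a cryptophyte probe abound, mostly outside CRY1. Those cells are perhaps close relatives that receive the same genus names, although the pigmented cells are equally rare whatever the others turn out to be. Pond amplicons may or may not show such a mismatch, so they need their own check.

Preserve water in Lugol's solution alongside each DNA sample and protect it from light. Count and measure plastid-bearing cryptophytes in settling chambers, and obtain biovolume as concentration times mean cell volume. For six to eight dates covering the periods before, during and after the bloom, express counts and filtered reads as fractions of a common set of taxa and sizes.

Where these fractions move together, reads backed by periodic counts will serve for relative abundance. Where they do not, the farm should judge its fertilizer by the counted biovolume.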